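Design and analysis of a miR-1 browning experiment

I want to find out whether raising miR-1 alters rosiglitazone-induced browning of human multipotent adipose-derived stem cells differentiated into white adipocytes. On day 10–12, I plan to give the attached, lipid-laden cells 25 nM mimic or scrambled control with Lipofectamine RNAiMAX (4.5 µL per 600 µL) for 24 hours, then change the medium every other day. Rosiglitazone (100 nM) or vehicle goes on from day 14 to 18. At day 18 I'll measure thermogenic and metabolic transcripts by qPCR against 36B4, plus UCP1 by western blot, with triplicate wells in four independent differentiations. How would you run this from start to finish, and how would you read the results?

I picture the adipocyte on day 10, attached, full of lipid and no longer dividing. It spends 24 hours taking up complexes, and some mimic escapes the endosomes and loads into Argonaute. Could too little get in, or last until day 18? Mature adipocytes resist plasmid transfection, but small RNAs need only reach the cytoplasm, and RNAiMAX generally delivers them adequately. Loaded mimic survives medium changes and isn't diluted by division, so I expect activity throughout the rosiglitazone window, even if it wanes somewhat.

Could the lipid reagent stress the cell out of browning? It has at least a day to recover, and scrambled controls share that exposure, so I doubt it would distort the comparison.

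I'd run it as planned. I'd withdraw any rosiglitazone used for differentiation by about day 9, transfect on one fixed day with 15 pmol per 600 µL, and change medium gently. All four groups would get matched solvent from day 14, refreshed on day 16. At days 14 and 18, I'd confirm repression of a known target such as TWF1, since miR-1 qPCR also counts mimic trapped in endosomes. I'd measure UCP1, CIDEA and CPT1B, with FABP4 and PLIN1 for adipocyte identity, and blot for UCP1.

I'd then test the mimic-by-rosiglitazone interaction on ΔCt values, blocking by differentiation. Rosiglitazone should strongly induce UCP1 in controls. A larger or smaller induction with mimic, echoed by protein and with identity markers preserved, means miR-1 enhances or restrains browning. Unchanged induction despite target repression means it has little effect under these conditions.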